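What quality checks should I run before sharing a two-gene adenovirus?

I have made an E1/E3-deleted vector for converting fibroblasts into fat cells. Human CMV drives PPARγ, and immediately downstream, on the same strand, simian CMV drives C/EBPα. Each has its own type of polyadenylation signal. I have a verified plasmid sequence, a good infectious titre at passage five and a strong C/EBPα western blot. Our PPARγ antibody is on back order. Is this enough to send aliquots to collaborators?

Hold the shipment, because a stock that had lost PPARγ could pass all three checks. Human and simian CMV can recombine during amplification despite being only about 61% identical. The gene between them can all but vanish in three passages, and different polyadenylation signals do not prevent it. Until you have tested yours, assume that complete genomes may be a small minority.

1. Make a map of the likely deleted genome, in which one hybrid CMV promoter sits directly ahead of C/EBPα.

2. Select digests that tell the two maps apart. At least one should put PPARγ on a fragment of its own.

3. Extract DNA from the purified passage-five virus and cut it in parallel with the parental plasmid. Inspect the gel for additional bands and for a PPARγ band that is weak compared with the backbone bands.

4. Quantify PPARγ and a backbone target in both samples by qPCR or digital PCR. The retained fraction is (PPARγ/backbone in virus) ÷ (PPARγ/backbone in plasmid). Treat it as an upper limit, since a genome can contain the amplicon and still be damaged elsewhere.

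5. If deletion is substantial, rebuild with promoters of unrelated origin. This is the step that addresses the cause. Use human CMV with human EF1α and different polyadenylation signals, even if expression drops somewhat.

6. If both factors must have CMV, make two single-cassette vectors and titrate the mixture, provided your assay tolerates cells that get only one. This also avoids a human-derived promoter, whose theoretical integration risk matters for clinical work.

7. Repeat the digests and PCR on whichever new stock you will distribute.

The evidence for the human and simian pairing is sparse and qualitative, so it cannot predict your loss, and success with EF1α also needs confirming for your genes. It does not establish whether inverting a cassette, moving it elsewhere or using 2A or an IRES would help. Your existing plasmid may still be perfectly usable for transfection.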